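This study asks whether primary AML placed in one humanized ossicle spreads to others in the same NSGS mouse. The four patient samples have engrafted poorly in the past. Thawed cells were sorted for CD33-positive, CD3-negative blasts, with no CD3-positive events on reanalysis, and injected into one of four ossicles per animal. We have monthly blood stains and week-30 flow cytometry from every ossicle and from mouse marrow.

Local injection risks early graft-versus-host disease when unsorted, weakly engrafting AML relies on OKT3 pretreatment alone to control its T cells. These inocula were purified blasts, so that cause is absent and the design stands.

We will report human CD45-positive myeloid percentages for injected ossicles, uninjected ossicles and marrow separately, summarize spread per mouse, and confirm patient mutations in recovered blasts. Experience with delivery routes is limited and varies between laboratories, so we will check the CD3 channel in our routine stains to confirm that this expectation holds here.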